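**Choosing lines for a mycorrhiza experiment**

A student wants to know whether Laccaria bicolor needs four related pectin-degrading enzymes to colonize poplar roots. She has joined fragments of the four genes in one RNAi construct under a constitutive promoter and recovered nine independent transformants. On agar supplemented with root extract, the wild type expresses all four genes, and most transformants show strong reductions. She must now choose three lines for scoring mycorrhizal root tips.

The choice should rest on transcripts measured in colonized roots. A constitutive promoter does not guarantee constant knockdown. Genes silenced on agar can escape in the plant, or even exceed wild-type levels, possibly because family members regulate one another. Adding root extract does not make agar a reliable substitute.

First follow wild type on poplar to find early and established stages that cover each gene's induction. Then inoculate plants with the candidates, wild type and an empty-vector control, using at least three biological replicates per stage. Quantify each target and the untargeted paralogs with primers outside the cloned fragments.

Subtract the mean Cq of stable, fungus-specific references from the target Cq to obtain ΔCq. Subtract the ΔCq of wild type in roots at the same stage to obtain ΔΔCq. With efficiencies near 100%, relative expression is 2^(−ΔΔCq).

Rank lines gene by gene. If one gene always escapes, redesign the construct or exclude that gene from the claim. Evidence for such escape comes from only a few pathogens, so compare root and agar values to learn whether this mutualist shows it.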